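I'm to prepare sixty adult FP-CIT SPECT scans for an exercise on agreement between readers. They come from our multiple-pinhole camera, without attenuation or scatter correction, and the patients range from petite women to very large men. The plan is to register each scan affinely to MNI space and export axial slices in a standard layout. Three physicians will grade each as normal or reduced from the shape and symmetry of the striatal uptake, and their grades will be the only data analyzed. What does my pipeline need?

Affine registration of FP-CIT scans from people of such different sizes brings one thing to mind. When a putamen binding ratio is calculated from a fixed number of hottest voxels in the normalized image, smaller heads get higher ratios. If I were producing that number from this camera, I would scale the count by DET^0.6, with DET being the determinant of the native-to-template affine matrix, and set new normal limits.

But what leaves my pipeline is a set of pictures, and what comes back is a set of grades. The physicians will judge shape and symmetry. Nobody will rank voxels, average the hottest or compare a ratio with a cutoff. There is no count to scale, and the trend in that ratio has no way into the agreement statistics.

So this is the ordinary job. I'll run the affine registration, export the same slice levels with the same color scale for every patient, remove the identifiers and shuffle the order. Then I'll send the set to the three readers to grade independently.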